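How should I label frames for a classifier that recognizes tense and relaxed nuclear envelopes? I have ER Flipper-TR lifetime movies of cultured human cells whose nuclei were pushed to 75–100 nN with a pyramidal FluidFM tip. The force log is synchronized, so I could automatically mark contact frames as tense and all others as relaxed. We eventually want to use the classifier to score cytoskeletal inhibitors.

Your "relaxed" class could end up containing your highest lifetimes. Backing a pyramid out seems to deliver another stress, raising envelope and ER signals beyond their contact levels. Use pre-contact frames as relaxed and keep post-retraction frames separate. Per cell, compute first frame out minus last frame in, and test it against time-matched untouched and still-indented cells. That check matters because the evidence comes from few cells.

For inhibitor scoring, collect training and test movies with sharpened cylinders. They avoid the second rise, and their more confined loading can reveal drug differences that pyramids miss.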